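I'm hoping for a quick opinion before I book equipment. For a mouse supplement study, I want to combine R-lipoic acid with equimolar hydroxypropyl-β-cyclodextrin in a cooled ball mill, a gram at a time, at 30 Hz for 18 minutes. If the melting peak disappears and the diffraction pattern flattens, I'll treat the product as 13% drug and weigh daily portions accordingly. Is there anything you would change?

Book the spray dryer. Milling lipoic acid with this cyclodextrin can leave you roughly a third short of drug, even with cooling, and the powder can still pass both your checks. Your mice would then be underdosed. The drug may be degrading or staying on the jar and balls, but neither explanation is proven. Spray-drying from water preserves essentially all of it. Confirm the content of several dissolved portions by HPLC before dosing, keep the powder dark, and use 13% once the assay supports it.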